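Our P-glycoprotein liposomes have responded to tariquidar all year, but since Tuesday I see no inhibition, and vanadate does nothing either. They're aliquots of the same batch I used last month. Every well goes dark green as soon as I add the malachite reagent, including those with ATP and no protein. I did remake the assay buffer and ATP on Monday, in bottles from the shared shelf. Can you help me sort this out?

You almost certainly have free phosphate in Monday's buffer or ATP. Wells without protein are turning green, so the background is saturating the assay and hiding any inhibition. Your liposomes are probably fine.

The likeliest source is the shared bottles, through residue from phosphate buffer or dishwashing detergent. Next is the ATP itself, either from old, damp powder or from hydrolysis if the solution was left warm or taken to an extreme pH. It's also worth checking that no phosphate salt or PBS went into the buffer.

You can separate these in ten minutes. In a new plate, add malachite reagent to fresh ultrapure water, the water you used Monday, Monday's buffer alone, and Monday's ATP diluted to assay concentration in fresh water. Include old buffer and ATP if any remain. Whichever component turns green immediately is contaminated, and it may be both. If even fresh water does, try another water source and replace the reagent. Colour that creeps up slowly only with ATP is ordinary acid hydrolysis in the reagent.

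Remake the affected solutions in new disposable plastic. For ATP, prepare 100 mM on ice, bring it to pH 7 with NaOH, and freeze single-use aliquots. Check the pH on a separate drop or portion, because pH 7 calibration buffer is usually phosphate and carries over on the electrode. If freshly made ATP is still dark, open a new high-purity lot. Just 1% hydrolysis of 3 mM ATP gives 30 µM phosphate, enough to use up much of the assay's range.

Before thawing more liposomes, confirm that buffer plus ATP reads near the bottom of a phosphate standard curve. Then test one aliquot with your usual activator, tariquidar and vanadate, reading all wells at the same interval after adding reagent. Repeat the runs since Tuesday, as subtracting a saturated blank won't rescue them.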